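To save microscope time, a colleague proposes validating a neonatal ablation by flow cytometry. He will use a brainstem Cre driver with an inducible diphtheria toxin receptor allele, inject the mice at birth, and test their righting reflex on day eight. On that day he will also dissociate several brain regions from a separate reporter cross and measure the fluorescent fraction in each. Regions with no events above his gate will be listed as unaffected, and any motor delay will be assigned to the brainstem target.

Most people would start by tightening up the gate with nonfluorescent controls and collecting more events. Neither step can reveal cells that have stopped fluorescing by day eight. Such cells are known from sections of Slc6a4-Cre (208Ito) mice, where somatosensory layer 6 loses its faint neonatal EYFP within a week but is short of about half its Tbr1-positive neurons after ablation at birth. A different driver read on a cytometer deserves the same scrutiny.

He should examine the reporter on both the injection day and day eight, including sections so that dim cells can be located and identified. Each population seen at either time should then be counted with an independent marker in ablated pups and toxin-treated Cre-negative littermates. The figure to report is 100 × ablated count / control count. Counts in matched anatomical areas suit this better than fractions of recovered cells, which shift when other cells are lost. Any additional depleted population will need to be tested apart from the target before the motor delay is assigned.

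The plan should go forward once the birth samples and survivor counts have been added.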